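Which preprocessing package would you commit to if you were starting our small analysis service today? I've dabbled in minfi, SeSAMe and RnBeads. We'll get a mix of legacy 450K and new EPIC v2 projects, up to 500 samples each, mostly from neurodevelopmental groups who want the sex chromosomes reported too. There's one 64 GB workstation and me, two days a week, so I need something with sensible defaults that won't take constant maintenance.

I'd commit to SeSAMe. It handles 450K and EPIC v2 natively, and openSesame gives you good defaults in one call: masking of unreliable probes, dye bias correction, pOOBAH detection and noob background correction. It also processes each sample independently, so memory stays manageable, late additions don't change earlier results, and males and females aren't forced onto a shared distribution.

I'd set it up this way:

- Use the default QCDPB preparation with about four workers. Your 64 GB is ample for 500 samples.
- Keep full EPIC v2 probe names within projects, and collapse replicates with betasCollapseToPfx when you need to match 450K or run clocks. Process the platforms separately and report both on hg38.
- Check inferred against reported sex, and calculate Y probe missingness in males only, or a routine filter will discard nearly all of Y. Analyze X separately by sex, and review X and Y intensities for aneuploidy, which these cohorts will occasionally contain.
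- Produce one standard Quarto report covering detection rate, intensity, bisulfite conversion, SNP identity and PCA by plate and slide. Flag samples below roughly 90 to 95% detection for review, and use limma on M-values for testing.
- Freeze R, the packages and the sesameData cache in a container. Update once a year, checking against a small test set from each platform.

The main surprise for clients will be the NAs from masking, so deliver an unmasked matrix and detection p-values too. If a legacy project comes with its own SNP exclusion list, count its entries by chromosome and keep SeSAMe's mask on, since the Chen 2013 polymorphic list for 450K flags nothing on X or Y.

I'd choose minfi when a client needs to reproduce an older analysis or wants functional normalization, although v2 requires extra annotation packages. RnBeads is better if extensive ready-made reports matter most, but it is heavier on memory and configuration than I'd want on two days a week.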